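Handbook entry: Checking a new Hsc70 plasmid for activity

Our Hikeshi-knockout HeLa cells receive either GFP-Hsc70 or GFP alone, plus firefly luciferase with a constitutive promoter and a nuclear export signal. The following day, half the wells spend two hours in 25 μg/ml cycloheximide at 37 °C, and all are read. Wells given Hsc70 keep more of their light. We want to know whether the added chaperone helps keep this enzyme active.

1. Check where the target lies. Untargeted Hsc70 misleads in import-deficient cells when light stands in for nuclear HSF1 activity, because the chaperone may act on luciferase instead. Here cytoplasmic luciferase is the intended target, so use the plasmid as it is, without a nuclear localization signal.
2. Divide treated by untreated luminescence for each plasmid, which accounts for differences in starting expression.
3. Compare these fractions across independent transfections. With synthesis blocked, consistently higher retention supports the straightforward reading that Hsc70 helps preserve the active enzyme.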